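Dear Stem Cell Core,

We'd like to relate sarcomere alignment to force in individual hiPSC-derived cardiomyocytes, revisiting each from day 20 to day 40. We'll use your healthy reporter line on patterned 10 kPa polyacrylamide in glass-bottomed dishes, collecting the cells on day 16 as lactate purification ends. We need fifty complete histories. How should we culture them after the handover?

Dear colleagues,

A complete history requires a cell that lasts, so choose conditions by how cells fare at your final session. Whatever looks best in the first few days may be overtaken later.

The tempting choice here is ordinary glucose medium, to let the cells recover. It can indeed make them larger and stronger at day 20, but they can then lose force and die earlier, more so on stiffer gels. You would lose histories, and might mistake a feeding effect for the normal relationship between structure and force. Reports from other labs are inconsistent, so please carry a glucose dish alongside your first batch to day 40 and compare force and retention.

Otherwise, leave them in the medium they arrive in, with no recovery period. It is glucose-free RPMI 1640 with glutamine, B27 containing insulin and 4 mM sodium DL-lactate. Replate on day 17, adding 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours. Save about 150 positions to allow for attrition, and give fresh lactate medium every second day until you finish.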